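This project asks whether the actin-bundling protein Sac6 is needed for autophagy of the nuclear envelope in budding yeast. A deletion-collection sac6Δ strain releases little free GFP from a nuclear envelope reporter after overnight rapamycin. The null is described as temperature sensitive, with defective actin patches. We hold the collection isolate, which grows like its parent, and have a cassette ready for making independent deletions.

We will plan for the new deletions to be sick. The collection isolate's vigor may reflect a suppressor, and severe actin-patch defects are poorly tolerated in overnight rapamycin. Repeating the screen could therefore measure death, at any culture volume.

1. We will spot the parent, collection isolate and fresh deletions at 25 and 37 °C. If only the fresh deletions are sensitive, we will suspect suppression and plan from their behavior. Growth alone cannot prove that a suppressor exists.

2. Before scaling up, we will stain for dead cells after 0, 3 and 16 hours in rapamycin, since our expectation rests on qualitative evidence from other mutants. If fresh deletions stay viable, we will retain the overnight endpoint.

3. Otherwise, we will treat an auxin-inducible Sac6 degron strain with 250 µM auxin for 90 minutes, verify protein loss by blotting, and add 200 ng/mL rapamycin. Controls will be vehicle-treated cells and auxin-treated cells without the degron.

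4. Because acute loss may still kill overnight, the primary outcome will be the percentage of Atg11 puncta colocalizing with the nuclear envelope receptor Atg39 at zero and three hours. A smaller rise than in controls will indicate a defect. This adapts an ER-phagy readout based on Atg40, so we will first establish that wild type gives a measurable rise.

5. Colocalization covers only an early step. We will assess degradation at 16 hours in milder pathway mutants, such as myo5Δ, calculating free GFP / (free GFP + fused GFP) and normalizing to wild type.

6. We will measure Pho8Δ60 activity under matching conditions, and call a defect selective only if bulk autophagy is intact.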